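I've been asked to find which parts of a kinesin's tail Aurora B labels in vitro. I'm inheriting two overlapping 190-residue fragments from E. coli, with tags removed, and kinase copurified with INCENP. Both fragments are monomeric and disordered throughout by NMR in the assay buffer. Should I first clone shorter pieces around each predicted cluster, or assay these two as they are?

The usual fear is that Aurora B will be sluggish without its activator, but INCENP is already there.

What gives me pause is letting a long piece answer for everything inside it. Leftover structure can block what a smaller piece does perfectly well. A bacterial fragment containing part of a kinesin motor can be blank while a shorter stretch of it labels efficiently, probably because the longer one misfolds. With that sort of construct I'd want nested pieces before giving up on conserved sites, whatever lit up elsewhere.

But burying a site takes some structure, whether a fold, a misfold or an aggregate. These chains are disordered from end to end and remain single molecules in the buffer I'll use, so shortening has nothing to uncover. I'll assay the two as they are, with the ordinary kinase-dead and no-substrate controls, and compare their signal per mole.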